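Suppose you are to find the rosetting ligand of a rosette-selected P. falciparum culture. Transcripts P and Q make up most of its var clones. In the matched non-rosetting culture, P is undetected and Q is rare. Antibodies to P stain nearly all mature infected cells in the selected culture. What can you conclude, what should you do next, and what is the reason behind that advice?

**1. Is P the ligand?**
That remains open. An exclusive, widely stained variant can be a bystander while one like Q mediates rosetting.

**2. Why would that happen?**
The cause is unsettled, and the pattern is known from one cultured line. Cells might display both variants, so selection enriches both. Antibody cross-reactivity is less likely but not excluded.

**3. What decides it?**
Test both NTS-DBLα domains for erythrocyte binding and both antibodies for rosette disruption, with controls. Keep any binder, and reject a variant that fails both tests when the other passes.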